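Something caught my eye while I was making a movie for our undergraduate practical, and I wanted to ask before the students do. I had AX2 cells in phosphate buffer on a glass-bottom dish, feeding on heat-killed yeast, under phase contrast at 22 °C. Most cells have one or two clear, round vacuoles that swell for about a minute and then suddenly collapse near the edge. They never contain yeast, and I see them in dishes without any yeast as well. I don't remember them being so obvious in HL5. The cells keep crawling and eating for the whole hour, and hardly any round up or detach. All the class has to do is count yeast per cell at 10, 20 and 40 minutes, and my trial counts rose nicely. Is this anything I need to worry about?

No, there's nothing to worry about. Those are contractile vacuoles, which collect excess water and expel it through the plasma membrane, giving exactly the slow swelling and sudden collapse you saw. Phosphate buffer is much more dilute than HL5, so water enters the cells faster and the vacuoles work harder and become more obvious. They are separate from the phagocytic pathway, which is why they never contain yeast.

Cells that crawl and eat for an hour, with counts rising as they should, are doing well, so run the practical just as you trialled it.

The only thing I'd add is a labelled still in the handout, so nobody counts a vacuole as a yeast. Ingested yeast are refractile, have a definite wall and persist, whereas contractile vacuoles look empty and vanish. Anyone unsure can watch for a minute, although they should record the rest of their count first to keep to the time point.

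When the students ask, you can tell them that a soil amoeba has no cell wall and has to bail itself out to survive a rain shower. Your movie would make a good introduction, and early finishers could time a few cycles and predict what adding 100 mM sorbitol would do. The pumping should slow as the osmotic gradient shrinks.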